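Can a measurement stay still while the system beneath it responds? In nematodes, scavenger cells gather tagged neuropeptide from many neurons. Stimulating a few can deplete those neurons without brightening the scavengers, probably because steady secretion from the rest, together with breakdown of the cargo, swamps their contribution.

During alternating current stimulation of the cerebellum, thalamic neurons often fire at two opposite points in the cycle. A standard locking score adds spike phases as arrows, which then point against each other and sum to almost nothing. Both readouts merge things that needed separate inspection.

**Worked case**

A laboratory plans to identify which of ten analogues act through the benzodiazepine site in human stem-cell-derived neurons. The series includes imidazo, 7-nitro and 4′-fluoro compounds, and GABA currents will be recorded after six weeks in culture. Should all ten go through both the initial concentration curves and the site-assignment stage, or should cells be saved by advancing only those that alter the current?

The cheaper route lets a merged signal decide what gets examined. Like the scavenger cell, the current collects from several sources, and like the two firing peaks, these may oppose each other. An analogue that potentiates at the benzodiazepine site and inhibits elsewhere could be dropped, although it is just what the laboratory seeks. Such masking probably occurs with some 4′-halogenated compounds at recombinant α1β2γ2 receptors, and remains to be checked in these neurons.

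Advance all ten. Spike phases can be reanalysed afterwards, but separating drug actions takes additional recordings. For each flat compound, cover 1–3000 nM with 3 µM flumazenil present and GABA near EC10. Using at least four independent experiments corrected for rundown, look for concentration-dependent inhibition relative to GABA plus flumazenil.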